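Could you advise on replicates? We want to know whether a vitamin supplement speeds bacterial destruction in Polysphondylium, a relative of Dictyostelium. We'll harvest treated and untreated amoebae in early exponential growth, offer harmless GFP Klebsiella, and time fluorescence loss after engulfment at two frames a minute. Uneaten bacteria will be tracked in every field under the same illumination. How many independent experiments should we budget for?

Photobleaching is the obvious concern, but your uneaten bacteria will reveal any fading caused by the lamp.

The number depends more on how much time the untreated cells leave to be saved. If a process is nearly over as soon as observation begins, even a useful boost removes very little time, and repetition is an expensive way to find it.

Sparse Dictyostelium cultures finish off Klebsiella within 3–5 minutes. I suspect your young cultures could be similarly quick, in which case you might complete a long series and wrongly call the supplement inactive.

Time untreated cells before setting the budget. If they are already slow, proceed. If they need only a few minutes, look for a slower condition. In Dictyostelium, harvesting at 2–5 × 10⁶/mL gives a half-life near 17 minutes with no obvious loss of ingestion. That may not transfer, so test several densities, seeking the lowest with a 15–20 minute median and normal feeding. If one works, use it for both groups. Then budget provisionally for eight independent experiments of about 30 bacteria per group, adjusting for the variation in your pilot.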